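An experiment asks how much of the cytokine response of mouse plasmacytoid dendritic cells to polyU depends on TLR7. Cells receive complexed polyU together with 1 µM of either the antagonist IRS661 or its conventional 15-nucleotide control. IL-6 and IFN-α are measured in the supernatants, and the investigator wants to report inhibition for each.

**1. Most people would first compare IRS661 directly with the 15-mer. Why can that mislead?**

The 15-mer can induce both cytokines by itself and raise polyU-driven IL-6, exaggerating inhibition. PolyU-driven IFN-α may hardly change, which hides the problem. Evidence for this is limited to one laboratory, so check your own cells.

**2. What should replace it?**

Use a fully phosphorothioated 20-mer scramble with IRS661's base composition, removing the 5′ inhibitory motif and creating no CpGs or guanine runs. Start both oligos at 1 µM. Test vehicle, scramble and antagonist in medium, transfection reagent alone and complexed polyU, reading both cytokines throughout.

**3. When can the inhibition be trusted?**

The scramble must leave agonist-free wells at baseline and match vehicle under stimulation across independent cultures, with uncertainty well below the effect sought. Replace it if it stimulates, and titrate down if it inhibits. After subtracting the unstimulated vehicle baseline from each response, calculate 1 − (antagonist / vehicle). Using the scramble as the reference should give about the same answer.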